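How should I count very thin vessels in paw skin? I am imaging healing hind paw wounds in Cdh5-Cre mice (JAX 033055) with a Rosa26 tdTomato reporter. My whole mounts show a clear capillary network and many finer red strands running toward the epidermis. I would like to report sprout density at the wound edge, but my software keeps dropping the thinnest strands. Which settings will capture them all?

Check what those strands are before changing any settings, because they may be sensory axons. Paw skin is supplied by lumbar dorsal root ganglia, and this driver recombines nearly all their neurons. It does the same in nodose ganglia, though it spares sympathetic stellate neurons. A short period of embryonic promoter activity is the likely reason, and cytoplasmic tdTomato will probably fill the adult axons.

Stain your whole mounts for CD31 and beta-III tubulin. Count a sprout only if it is CD31-positive and continuous with a vessel. Red strands with tubulin and no CD31 should be scored as nerves, or you could report nerve regrowth as angiogenesis.

Also section lumbar ganglia from several unwounded adults, stain for NeuN and CD31, and count the fraction of neurons that are red. Vessels provide your positive control, and reporter-negative littermates show the autofluorescence. This matters because the pattern is established for only one Rosa26 allele.

For future crosses, Tie2-Cre (JAX 008863) spares dorsal root ganglion neurons, but expect it to label wound macrophages too.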